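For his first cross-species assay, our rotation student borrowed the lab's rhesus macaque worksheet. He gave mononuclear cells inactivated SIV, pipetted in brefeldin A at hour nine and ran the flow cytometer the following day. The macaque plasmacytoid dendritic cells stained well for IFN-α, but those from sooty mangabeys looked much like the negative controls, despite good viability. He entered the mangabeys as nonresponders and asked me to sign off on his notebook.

I cannot sign yet, because this schedule can make a brief response look absent. The virus switches IFN-α on strongly within two hours, and mangabeys switch it off before macaques do. By hour nine, little may remain to trap. Rerun both species with 10 µg/mL brefeldin A added at hour two, and harvest at hour 18. Use blood straight from the draw, as even a few hours on the bench may blunt mangabey cells. How much the schedule explains is uncertain, so keep a matched nine-hour tube for comparison.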